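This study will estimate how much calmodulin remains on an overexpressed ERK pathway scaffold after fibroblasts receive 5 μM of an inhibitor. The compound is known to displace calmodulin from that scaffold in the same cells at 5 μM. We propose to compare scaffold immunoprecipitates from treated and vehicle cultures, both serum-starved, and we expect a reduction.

A percentage read straight from the calmodulin bands would mistake uneven scaffold recovery for displacement. We will therefore divide each calmodulin signal by the scaffold signal in the same precipitate.

The expected direction needs no revision. An antagonist can leave more complex than vehicle when it has no effect on resting binding and prevents a stimulus-driven loss. CGS9343B behaves this way in KSR1-overexpressing fibroblasts given EGF, where interpretation requires resting and stimulated samples for both treatments. Our compound, however, is established as a displacer for this target, cell line and concentration, and our question concerns only the size of that displacement.

Treated and vehicle cultures will be processed together in three independent experiments, with an IgG control and with 1 mM calcium throughout lysis and washing. For each experiment, the percentage remaining will be 100 times the treated ratio divided by the vehicle ratio. We will report the individual values and their mean.

We will proceed with the two-group comparison and interpret a reduction as displacement.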